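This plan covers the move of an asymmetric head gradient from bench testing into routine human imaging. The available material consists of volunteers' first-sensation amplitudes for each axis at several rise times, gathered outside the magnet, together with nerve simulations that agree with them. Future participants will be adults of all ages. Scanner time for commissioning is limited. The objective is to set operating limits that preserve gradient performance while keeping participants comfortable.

The natural first move is to take 20% off the bench thresholds and spot-check one or two axes. That can leave the left-right limit much too high. This axis tends to stimulate the nose and forehead, and its threshold rises particularly fast with age and footward displacement, on the order of 20 mT/m per centimeter. Bench position is unverified, and the shoulders make outward errors more likely. The scanner threshold may be lower by a third or more even when simulations and the other axes look acceptable.

1. We will measure the face-stimulating axis first, directly in the scanner.

2. We will enroll 20–30 people across the intended ages, including young adults, because individuals differ more than twofold. Recalling the bench volunteers would check the setup but retain any age bias.

3. Each person will lie in the working RF coil at the deepest insertion used in practice. Localizers will give the glabella's offset from isocenter.

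4. At several rise times, we will increase amplitude until sensation begins, refine in small steps, and log where it is felt. We will repeat this 2 and 4 cm footward.

5. We will fit the probability of sensation as logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, retaining people unstimulated at the hardware maximum. Rise time τ and amplitude G are zero-to-peak, and φₖ are mean-centered age and offset.

6. We will derive limits from G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 at the youngest intended age and deepest position, allowing for the fact that half of people feel G50.

7. Before any pooling, we will compare datasets at matched age and, where known, position. Dividing the remaining gap by our position slope will show whether a plausible displacement could explain it.

The expected magnitudes rest on one coil, and the shares due to position, age, and anatomy are unsettled. Our own measurements will govern the limits.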